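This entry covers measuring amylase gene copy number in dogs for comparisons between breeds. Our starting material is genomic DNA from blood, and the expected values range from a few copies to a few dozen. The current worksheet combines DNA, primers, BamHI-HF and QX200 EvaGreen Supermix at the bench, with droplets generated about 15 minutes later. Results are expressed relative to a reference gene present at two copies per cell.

The worksheet gives BamHI-HF no time at 37 °C before partitioning. In this supermix it can be nearly inactive at room temperature, leaving neighbouring gene copies joined and counted as one. This behaviour is not widely documented, so qualify the procedure locally.

1. Confirm that the enzyme cuts between repeats and outside both amplicons, because the copies must separate while remaining amplifiable.
2. Make two 22 µL reactions with 1× supermix, 5.5 U of enzyme and roughly 140 ng of DNA, which is enough to see on agarose.
3. Give one 15 minutes at 37 °C and the other 15 minutes on the bench, so that only temperature differs.
4. Run both beside uncut DNA and a digest in the enzyme's own buffer, which show what failure and success look like.
5. Write the condition that gives the full smear into the worksheet, ahead of droplet generation, because later cutting cannot redistribute copies. Expect to need 37 °C. If both fail, predigest.
6. Check warmed blanks and a dog of known copy number, since the gel reveals neither false positives nor occasional joined repeats.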